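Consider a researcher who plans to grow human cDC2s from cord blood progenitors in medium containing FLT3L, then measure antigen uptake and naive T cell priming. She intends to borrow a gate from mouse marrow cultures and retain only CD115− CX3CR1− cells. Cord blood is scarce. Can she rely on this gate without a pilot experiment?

No, because the pattern behind it has not been established in human cells. In mouse FLT3L cultures, it removes CD115+ CX3CR1+ precursors that can form half the apparent cDC2s and that combine high uptake with weak priming. That possibility makes her own cultures worth examining.

She should stain one unstimulated culture for both markers, using monocytes as a positive control. If double-positive cells are rare, her standard gate stands. If they are common, she should compare priming and survival in double-positive, double-negative and unsplit fractions, and adopt the exclusion if it removes weak stimulators while retaining effective ones.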